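This entry is for sparsely labelling neurons in adult mice with two AAVs: a TRE-Flpe driver and a Flp-dependent amplifier expressing tTA and a fluorophore. It is tempting to reuse one high driver dilution everywhere, but similar sparseness can come at very different ratios in different regions. With locally injected PHP.eB, driver:amplifier ratios of 1:10,000–1:1,000 label up to about a tenth of infected hippocampal CA1 cells. Purkinje cells are about as sparse at 1:30, with 30–300 times more driver, so a hippocampal recipe may label too few of them.

Flpe from the driver switches cells on, and in CA1 the driver dose sets the labelled fraction. Cells that receive more viral genomes are probably more likely to switch on. The regional gap could reflect differences in promoter activity or TRE leakiness between cell types, or simply in how the virus spreads and is taken up.

Inject locally, as retro-orbital delivery of these PHP.eB vectors labels almost nothing even at 1:3. Tune density by changing only the driver, and count labelled cells against a constitutive infection marker of another colour.

Before committing to a region outside CA1, compare 1:30, 1:300 and 1:3,000 with amplifier and marker fixed, and choose the ratio that gives separable arbors at three weeks. If you want to use less amplifier, repeat the chosen mixture with tenfold less amplifier and the same driver and marker doses. Keep the amplifier concentrated if labelling becomes sparser or dimmer.

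The first ratios to try are 1:30 for Purkinje cells and 1:300 for frontal cortex, both working values that may not be optimal. One way to make 1:30 is to mix 3 µl of undiluted amplifier, 1 µl of tenfold-diluted driver and 1 µl of twofold-diluted marker, then inject 250 nl. These ratios refer to stock volumes, with the driver at 1.85 × 10^13 vg/ml and the amplifier at 1.33 × 10^13 vg/ml, so adjust for your own titres. Expect denser labelling at the injection centre. In the cerebellum, 1:30 also labels some interneurons, but no granule cells.

These values hold for PHP.eB with a TRE-tight Flpe driver at two to three weeks, and titre-matched AAV9 behaves similarly in CA1. With any other change of capsid, recombinase, TRE variant, species or survival time, titrate the driver before a full experiment.

For CA1, a high dilution is right, so use 1:10,000–1:1,000. Elsewhere, titrate the driver by default, trying 1:30 first for Purkinje cells.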